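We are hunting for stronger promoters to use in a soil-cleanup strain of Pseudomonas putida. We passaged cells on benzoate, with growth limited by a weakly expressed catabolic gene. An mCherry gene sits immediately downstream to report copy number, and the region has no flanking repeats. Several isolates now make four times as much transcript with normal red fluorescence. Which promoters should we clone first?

Count copies of the catabolic gene before choosing. Duplications form even without repeats and can outcompete promoter mutations. Since mCherry contributes nothing to growth, those that omit it are still selected.

Using cells fresh from benzoate, run qPCR on the gene and a distant single-copy locus. Take gene Ct minus reference Ct, then subtract the parent's difference to get ΔΔCt. At efficiencies near 100%, copy number is 2^(−ΔΔCt). About four copies would explain your entire increase. Prioritize isolates whose expression clearly exceeds their dosage, sequence their promoters, and test any changes in the parent.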